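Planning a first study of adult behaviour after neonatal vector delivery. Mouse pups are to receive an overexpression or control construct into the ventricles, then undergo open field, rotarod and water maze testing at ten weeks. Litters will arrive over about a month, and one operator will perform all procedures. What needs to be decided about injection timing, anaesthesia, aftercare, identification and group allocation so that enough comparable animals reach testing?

Fix one injection age and one anaesthetic that suits it, and randomise both constructs within every litter, so that litter and operator learning affect the groups equally.

- Inject within about 24 hours of birth, once milk spots are visible, because spread falls with age. Arrange daily checks, including weekends. For AAV, 1 to 2 µL per ventricle at matched titres is usual, after practice with dye on cadavers.
- Use isoflurane, about 3 to 4% for induction and 2 to 3% for maintenance, or approved brief hypothermia, and agree analgesia with your vet. If you must use medetomidine-midazolam-fentanyl with reversal, move all injections to 48 to 72 hours after birth, because younger pups can wake normally yet die 12 to 24 hours later. That boundary is approximate, so first follow a few pups for 24 hours, including overnight.
- Recover pups on a covered pad at 35 to 37°C and rub them with home bedding. Check milk spots that evening, count daily for a week and watch for domed heads.
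- Tattoo paws at injection, then ear mark at weaning.
- Have a colleague code the vectors, balance sexes and house treatments together.

Power the study on one primary outcome. As a guide, 12 to 15 per group detects only large effects, and needs about 20 injected per group across six or more litters to cover deaths and missed injections.

Test in age-matched batches, running open field, rotarod and then water maze. Include litter and sex in the analysis, and set histological exclusion criteria before unblinding.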